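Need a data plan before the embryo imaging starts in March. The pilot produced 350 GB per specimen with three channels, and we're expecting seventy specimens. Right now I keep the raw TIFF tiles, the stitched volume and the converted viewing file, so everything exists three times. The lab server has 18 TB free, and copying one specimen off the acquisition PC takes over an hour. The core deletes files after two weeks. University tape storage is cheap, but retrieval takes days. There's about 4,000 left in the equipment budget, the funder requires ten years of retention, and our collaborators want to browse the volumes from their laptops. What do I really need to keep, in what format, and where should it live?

Keep two versions: the raw tiles on tape for ten years, and one stitched, multiresolution OME-Zarr on the server for both analysis and viewing. Archive the metadata, stitching transforms and scripts with the tiles, then delete the intermediate stitched volume once you've checked the conversion.

Assuming 350 GB is raw data alone, seventy specimens make 24.5 TB, or about 74 TB in triplicate. Lossless compression often halves that, putting the OME-Zarr set near 12 TB, but test Blosc with Zstandard on your pilot. If 350 GB covers all three versions, you'll fit comfortably.

Ask for two tape copies in separate locations, bundled by specimen with checksums, and get the ten-year price first. Spend what's left on a NAS, where four 16 TB drives in RAID 6 give about 32 TB for processing and overflow.

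Your transfer time suggests gigabit Ethernet, so automated overnight copies should suffice. Ask about 10 gigabit if you'll image several specimens daily. Verify and archive each within a week, while the core still has the original.

Collaborators can browse OME-Zarr in Neuroglancer without downloading whole volumes, provided IT can serve it over HTTPS. Failing that, share copies downsampled fourfold per axis, at roughly 5 GB each. Before March, run the pilot through everything, including a tape restore.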